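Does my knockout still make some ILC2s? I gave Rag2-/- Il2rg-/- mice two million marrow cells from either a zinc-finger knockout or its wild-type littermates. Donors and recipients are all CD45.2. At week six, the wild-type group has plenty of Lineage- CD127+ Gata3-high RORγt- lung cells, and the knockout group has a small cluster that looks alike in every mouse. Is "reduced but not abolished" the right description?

Rag2-/- Il2rg-/- lungs can contain a small native population with exactly that phenotype. With everything CD45.2, your cluster could be entirely host cells concealing a complete block, however reproducible it looks. Reports of this background are mixed, so test your colony by running untransplanted, equally conditioned hosts beside both groups. Add ST2 and CD25, which the host cells lack, and require both. Verify that this gate is practically blank without a transplant and well filled with wild-type marrow. Write "not abolished" only if knockout counts clearly exceed background. Otherwise, the cluster remains inconclusive until you genotype sorted cells.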